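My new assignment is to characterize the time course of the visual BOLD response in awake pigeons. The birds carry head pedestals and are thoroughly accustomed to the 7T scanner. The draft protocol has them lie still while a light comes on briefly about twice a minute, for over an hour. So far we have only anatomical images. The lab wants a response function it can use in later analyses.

Above all, I need to give the birds a sip of water during every light. A habituated pigeon with nothing to do shuts its eyes and dozes, which should dilute my average, and rejecting those trials could leave very few.

With ethical approval, I will remove water the night before and return it afterward. I will clamp the pedestal, leave the lower jaw free, and confirm drinking from a cup at the beak tip, filled and emptied by separate pumps. Each 2 s light brings about 0.2 ml for 1 s, with no response required, and then 28 s of darkness. I will collect five runs of 30 trials.

Rigid fixation makes head motion from drinking negligible. I will log sips with a piezoelectric jaw sensor, subtracting a nearby reference sensor. If sipping stops, I will check for sleep or satiety.

For imaging, I want single-shot fast spin-echo to tolerate skull air cavities, with TR 2 s and effective TE near 42 ms. The eyes get saturation bands and are masked before motion correction.

Run one only locates the entopallium. I will detrend its signal in the other runs, convert trials to percent change from the preceding 2 s, and fit their average with the light boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)], where g(t; α, β) = β^α·t^(α−1)·exp(−βt)/Γ(α). Starting values are α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25, with the undershoot bounded by pilot data. I expect roughly 1% at about 5 s.

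Those expectations rest on few birds, and water's benefit is unquantified, so I will compare response size with the drinking log. Staying in primary visual tissue limits reward contamination, but I am still measuring light plus water. Separating them would take light-only and water-only probes with eye monitoring.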